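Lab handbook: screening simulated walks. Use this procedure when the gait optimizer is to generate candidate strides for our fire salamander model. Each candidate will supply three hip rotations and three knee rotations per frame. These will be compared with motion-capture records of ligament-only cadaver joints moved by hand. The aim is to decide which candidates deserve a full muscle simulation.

The usual screen deletes anything outside the cadaver range, but that can delete normal walking. Hip extension in at least one living fire salamander reads some 20° beyond pooled cadaver hips, for reasons not yet known.

1. Pool several cadavers and screen for leftover muscle and sparse sampling, because one restricted hip can exaggerate the spread you might use as a tolerance.
2. Compare endpoints and combined rotations, because matching totals can hide a shifted swing.
3. Label candidates about 20° over as unconfirmed. Do not yet widen limits or raise cadaver torques, since the gap might be an offset.
4. Have a colleague independently repeat the pelvic registration and any X-ray alignment from existing scans, for the disputed and nearest cadaver poses. Shared axis definitions do not exclude misalignment.
5. Dismiss an excess that vanishes or lies within repeat error. Otherwise, try comparing the candidate with whole strides from living animals, which show poses actually used.
6. Delete candidates only for interpenetration, disarticulation or a much larger gap, and carry the rest forward with their labels.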